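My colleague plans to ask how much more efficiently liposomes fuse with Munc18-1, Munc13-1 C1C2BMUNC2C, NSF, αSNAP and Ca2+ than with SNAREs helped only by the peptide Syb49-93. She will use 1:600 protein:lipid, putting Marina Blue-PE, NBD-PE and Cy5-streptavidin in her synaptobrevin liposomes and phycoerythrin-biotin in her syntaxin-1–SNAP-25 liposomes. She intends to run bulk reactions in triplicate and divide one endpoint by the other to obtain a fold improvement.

The weak point is her denominator. With Syb49-93, her labeling gives strong lipid mixing but very little content mixing, and moving the probes to the opposite liposomes lowers both. With the full protein set, both signals are strong and nearly equal either way, possibly because almost every liposome fuses. Her ratio would therefore depend on probe placement, and triplicates would never reveal this.

She should make four batches, one of each liposome type in each orientation, matched for size, protein content and probe loading. Each pair should be mixed at 0.25 mM lipid per population with 5 µM external unlabeled streptavidin, and both signals recorded under both conditions. The peptide's large lipid signal cannot demonstrate fusion by itself.

Where the orientations agree within batch variability and content mixing confirms fusion, as expected for the full set, she can continue with one calibrated orientation. If the peptide gap survives a fresh preparation, she should report both orientations, call neither the extent of fusion, and drop the single fold improvement.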